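Down a tadpole's tail runs a stiff rod, the notochord, which staining reagents enter poorly. Amputate the tail and the rod's RNA stains readily. Let the wound seal and the stain weakens. You'd swear that a gene had switched on and off, even if its expression never changed.

Now shrink the scale. Biochemists ask whether RNA holds two proteins together by adding an enzyme that destroys RNA. Some complexes survive until the salt is raised, probably because tight packing hides the link. In both cases, a negative answer depends on the reagent having arrived.

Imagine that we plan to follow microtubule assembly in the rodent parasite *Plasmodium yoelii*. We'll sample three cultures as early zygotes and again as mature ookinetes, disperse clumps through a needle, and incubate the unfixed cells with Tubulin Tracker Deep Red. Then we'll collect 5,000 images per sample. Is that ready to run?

Notice that we're adding a probe from outside to something that remodels itself between samples. Whenever access shrinks, the target seems to shrink with it. Our zygote could be the freshly cut tail, and our ookinete the healed one, with microtubules as far out of reach as that packed RNA. We might then record disassembly just as the array is completed.

In the related *P. berghei*, this dye labels 4-hour zygotes but can leave intact 24-hour ookinetes dark. Not every lab finds that, and in *P. yoelii* it's only a suspicion. Nor can we borrow the salt remedy, since we need to get into a cell.

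So run a pilot first. Give one ookinete aliquot the *P. berghei* treatment, 250 µg/mL lysophosphatidylcholine for 2 minutes, then wash and stain it beside an untreated aliquot. If entry is limiting, peripheral staining should appear, though perhaps in only some cells. Adjust to the mildest exposure that gives signal and preserves shape.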